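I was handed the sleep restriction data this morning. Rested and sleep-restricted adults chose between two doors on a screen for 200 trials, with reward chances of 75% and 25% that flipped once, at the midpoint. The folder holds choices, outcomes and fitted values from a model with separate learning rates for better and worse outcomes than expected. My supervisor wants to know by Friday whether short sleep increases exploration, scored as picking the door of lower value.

What would someone actually be doing to earn that score? After the flip, they would mostly be opening their old favourite. Tired people with stronger habits would look exploratory. Two learning rates won't absorb that, since neither tracks repetition itself. Nor can I just keep late trials, as habit may trail value by dozens of choices.

I'll start with the first-half plateau, where picking the worse door goes against habit. If short sleep adds randomness, it should appear there as well. Then I'll split second-half lower-value choices into old-door and new-door rates, recording the eligible trials for each.

The model needs a memory of choices: H ← H + η(c − H) for each door, from zero, with c marking chosen (1) or unchosen (0). I must estimate η, because last-trial stickiness would miss a slow habit. I'll fit whole sessions with P(old) = logistic(β[Q(old) − Q(new)] + κ[H(old) − H(new)]), then cross-validate hierarchical models letting sleep alter β (randomness), κ (habit) or learning rates.

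I can't assume this separates them. I'll run everything on simulated groups differing only in κ, then only in β. If I can't tell which is which, Friday's slide says "lower-value choice rate" and offers both accounts.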